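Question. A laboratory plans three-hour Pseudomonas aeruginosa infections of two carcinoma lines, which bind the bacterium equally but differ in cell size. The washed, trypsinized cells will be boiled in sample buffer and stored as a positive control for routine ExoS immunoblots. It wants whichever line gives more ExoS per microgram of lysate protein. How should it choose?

Model answer. Cell size is the obvious worry, but expressing yield per microgram already allows for it. More interesting is that the signal pools material of different origins, which misleads when only one origin is of interest. Calipers, for example, exaggerate a small cheek tumour by including muscle. Likewise, protease-protected ExoS probably includes a share from internalized bacteria, so equally binding lines can give unequal bands without differing in injection.

That may well happen here, but it cannot change the choice. A positive control needs only antigen, and denatured ExoS serves equally well whether it was injected or carried in. The total is the very quantity requested.

An ordinary immunoblot is therefore sufficient. Measure lysate protein with a compatible assay, load equal amounts from both lines on one gel and compare unsaturated bands. Choose the line giving the stronger signal, and freeze its lysate in single-use aliquots.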